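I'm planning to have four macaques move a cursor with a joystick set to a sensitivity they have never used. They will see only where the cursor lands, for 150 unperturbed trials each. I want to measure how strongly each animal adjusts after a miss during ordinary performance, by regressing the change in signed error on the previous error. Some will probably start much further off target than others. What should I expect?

A run of same-signed, shrinking errors lowers this rate, the negative of your slope, in any system. People learning a new cursor gain show lower rates early, probably because they are still learning the mapping. In macaques, treat that as a risk: poor starters could look like weak adapters. Plot each animal's errors, choose a cutoff comfortably after they level off, and fit only the later trials. If they never settle, try longer sessions. Independent noise alone gives a rate near one, so report the late rate as an index, without claiming that it proves correction.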